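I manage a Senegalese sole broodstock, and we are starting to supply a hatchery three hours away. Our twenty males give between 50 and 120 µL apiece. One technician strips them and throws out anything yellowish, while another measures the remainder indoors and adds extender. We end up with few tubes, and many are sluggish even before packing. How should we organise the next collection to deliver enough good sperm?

The most useful change is to dilute at the instant of collection. Practically all stripped sole milt contains urine, whatever its colour. This probably switches the sperm on too soon, so they are already deteriorating on the walk indoors.

1. Prepare a 1 mL syringe for each male with 200 µL of modified Leibovitz, leaving no air at the tip.
2. Massage the testes gently, press along the ducts and take each drop directly into the liquid. Keep the yellowish drops too, and mix gently.
3. Measure now and make up to four parts extender. A reading of 280 µL means 80 µL of milt, so add another 120 µL.
4. Hold the tubes over ice. Activate 1 µL in 20 µL of seawater, read at 30 seconds in triplicate and reject only samples with little or no movement.
5. Ship immediately at 4°C, since quality still drops within hours.

On arrival, retest and multiply diluted volume by concentration and motile fraction. Roughly 1,600 motile sperm per viable egg is a starting point, but it rests on thin evidence with fresh gametes, so check fertilisation in a small batch.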